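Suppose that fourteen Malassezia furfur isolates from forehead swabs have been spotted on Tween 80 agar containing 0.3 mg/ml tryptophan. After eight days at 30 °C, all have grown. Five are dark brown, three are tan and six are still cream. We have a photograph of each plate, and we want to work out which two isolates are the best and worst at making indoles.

Most people would simply sort the photographs by darkness. That assumes the agar lets every strain show its capacity. But colour develops best when tryptophan supplies the nitrogen, another compound supplies carbon, and sulfate or sulfide is available. Strains respond differently to that supply, so cream could mean either low capacity or an unsuitable medium. One base cannot separate these explanations. It follows that we should rescreen all fourteen on glucose, salts and lipid agar containing sulfate, then move the pale ones to peptone-free mDixon. Only well-grown isolates that stay pale on both remain candidates for worst producer.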